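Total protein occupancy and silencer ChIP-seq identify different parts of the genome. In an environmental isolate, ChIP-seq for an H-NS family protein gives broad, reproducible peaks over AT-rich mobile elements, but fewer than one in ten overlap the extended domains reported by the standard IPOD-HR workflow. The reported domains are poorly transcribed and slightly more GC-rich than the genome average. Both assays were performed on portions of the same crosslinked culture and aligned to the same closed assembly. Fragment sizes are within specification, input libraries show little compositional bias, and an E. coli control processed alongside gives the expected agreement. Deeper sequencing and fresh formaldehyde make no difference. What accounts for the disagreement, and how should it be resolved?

The likeliest explanation is that this silencer's complexes are depleted from the interphase, probably because they partition elsewhere. Bound regions then appear as sustained negative signal, as Rok regions do in Bacillus subtilis, and the standard caller reports only enrichment. The E. coli control validates the handling, but cannot show how another protein partitions.

To establish the sign in your isolate, plot the interphase over input signal across the ChIP peaks, before and after RNA polymerase subtraction.

- Troughs in both tracks support depletion, whereas subtraction alone can create false ones. Multiply the scores by -1, recompute the thresholds and call negative domains. Confirm that they are poorly transcribed, and test their overlap with ChIP against regions matched for length and GC content.
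- Enrichment that disappears after subtraction indicates overcorrection. Check the polymerase antibody's specificity and refit the correction.
- Flat signal suggests inefficient capture or misleading ChIP peaks. Assay the aqueous and interphase fractions by qPCR, and check ChIP specificity with a deletion or untagged strain.

The GC-richer domains may reflect a different protein, which mass spectrometry of the interphase could help identify. Report positive and negative domains separately, and use validated ChIP as the silencer map. The strongest confirmation would be loss of the troughs, with derepression of the elements, after deleting or depleting the silencer.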